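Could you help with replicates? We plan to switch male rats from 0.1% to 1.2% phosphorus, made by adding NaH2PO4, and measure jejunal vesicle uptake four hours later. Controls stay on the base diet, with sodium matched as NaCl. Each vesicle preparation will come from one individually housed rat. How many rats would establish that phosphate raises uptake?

Most people would worry about pseudoreplication, but separate cages and preparations take care of that. I'm more concerned that your treatment brings along something the controls never receive. Whatever that extra does gets credited to the ingredient under test, in every replicate. In fly neurons, even a silencing RNA with no target can activate an energy sensor, so controls without one make the response look gene-specific.

Your extra is acid, roughly 280 mmol per kilogram, which NaCl doesn't supply. Acidic high-phosphate diets can raise intestinal uptake, a rise not reproduced with pH-matched food. Acidity isn't the proven cause, and labs disagree, but more rats could simply make a wrong attribution more convincing.

Match diet pH before choosing numbers. Start with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, and adjust this diet and the base to pH 7.2, measured in identical water slurries. Balance sodium and potassium. Pilot both beside your acidic diet, and size the experiment from that variance. Credit phosphate with a rise only if the blend produces it too.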